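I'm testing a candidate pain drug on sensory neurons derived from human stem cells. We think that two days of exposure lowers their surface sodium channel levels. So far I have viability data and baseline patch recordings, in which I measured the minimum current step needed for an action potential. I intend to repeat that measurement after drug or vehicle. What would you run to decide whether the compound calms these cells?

I would make ramp responses the primary endpoint and collect steps from the same cells. Your present measurement could miss a useful drug, since a fast step can recruit the remaining sodium channels before they inactivate. A slowly rising current probably removes that advantage.

Record during the first hour after washout, from −60 mV. Present progressively taller ramps, always 1 s long, until the cell fires consistently. Mouse neurons call for 10 pA increments and a 1 nA cap, whereas primary human neurons call for 100 pA and 10 nA. Neither scale is established for your cells, so choose one using vehicle pilots, most of which should fire below the cap.

Next, determine rheobase with 1 s steps and count action potentials at each whole multiple up to four. Lost repetitive firing may show only with the strongest drive.

Cells that answer steps but never ramps may be your strongest drug responses. Include them as censored at the cap, compare responder proportions by Fisher's exact test, and present a responders-only analysis second.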